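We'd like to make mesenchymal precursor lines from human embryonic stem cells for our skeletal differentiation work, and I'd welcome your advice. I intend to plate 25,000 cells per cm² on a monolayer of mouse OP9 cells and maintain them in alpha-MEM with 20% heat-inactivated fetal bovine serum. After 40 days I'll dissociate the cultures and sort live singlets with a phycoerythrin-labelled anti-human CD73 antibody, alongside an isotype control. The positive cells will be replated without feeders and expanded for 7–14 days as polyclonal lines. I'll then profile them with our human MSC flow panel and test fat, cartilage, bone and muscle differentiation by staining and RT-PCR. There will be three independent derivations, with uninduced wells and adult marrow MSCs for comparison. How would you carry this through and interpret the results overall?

OP9 co-culture should yield a minority of CD73-positive cells that expand as adherent, fibroblast-like lines. Could these really be surviving feeders, given that OP9 cells divide and readily make fat? A human-specific CD73 antibody leaves mouse cells negative, and singlet gating removes most attached passengers. Any stragglers that expanded appreciably would then appear as an unstained population in your human MSC panel, so they could not pass as a uniformly human-marker-positive line.

Gate against the isotype, expand as planned, and look for nearly uniform CD73, CD105, CD90 and CD44, without CD34 or CD45. Compare induced with uninduced wells for Oil Red O and PPARG, Alcian blue and COL2A1, mineral and bone sialoprotein, and myosin heavy chain and MYOG. Marrow MSCs are a good benchmark for the first three lineages but make little muscle, and your muscle differentiation may also be inefficient.

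Proceed as designed. If the profile and differentiation hold across three derivations, you have human mesenchymal precursor lines that are multipotent as populations.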